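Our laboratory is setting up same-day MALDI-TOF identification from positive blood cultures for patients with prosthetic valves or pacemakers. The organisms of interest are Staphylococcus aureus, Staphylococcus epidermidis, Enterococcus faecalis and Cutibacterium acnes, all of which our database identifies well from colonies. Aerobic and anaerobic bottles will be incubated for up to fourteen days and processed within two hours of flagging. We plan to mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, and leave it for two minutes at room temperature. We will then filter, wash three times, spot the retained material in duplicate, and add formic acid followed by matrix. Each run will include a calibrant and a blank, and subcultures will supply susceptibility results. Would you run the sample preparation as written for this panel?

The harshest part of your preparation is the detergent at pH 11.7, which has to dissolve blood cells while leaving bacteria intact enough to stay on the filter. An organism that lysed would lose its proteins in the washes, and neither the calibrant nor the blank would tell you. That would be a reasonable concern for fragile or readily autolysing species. It also applies to Cutibacterium acnes, for a reason that rests on a small amount of experimental evidence and could not be read from its thick wall. Two minutes in this buffer followed by filtration can leave it unidentifiable, apparently because the cells lyse and are washed away. Results are mixed between laboratories and the mechanism is uncertain, so I regard this as a risk to test. Good colony identification does not settle it, since colonies never meet the buffer, and a high overall success rate from the other three species could conceal failure in every C. acnes bottle.

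Before launch, I would seed anaerobic bottles containing blood with several C. acnes strains, run them through the full procedure beside an E. coli control, and score that species separately. If the control and the colonies identify but the direct spots do not, exclude C. acnes from the same-day claim and identify it from anaerobic subculture of untreated broth. I would proceed as written for the staphylococci and E. faecalis, while telling clinicians that an unidentified positive bottle may still contain C. acnes.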